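Taking a census of a bacterium's large plasmids is a job for the pulsed-field gel, which sorts DNA by length. The census can come up short. A DNA ring, opened by an enzyme so that it can travel, may stop just where a linear plasmid does, leaving a single stripe.

Magnetic resonance spectroscopy sorts chemicals by frequency and has its own coincidences. The signal called myo-inositol in the brain is probably mainly glycine in the lower spinal cord of a mouse. In both techniques, two residents share an address and the familiar one gets all the mail.

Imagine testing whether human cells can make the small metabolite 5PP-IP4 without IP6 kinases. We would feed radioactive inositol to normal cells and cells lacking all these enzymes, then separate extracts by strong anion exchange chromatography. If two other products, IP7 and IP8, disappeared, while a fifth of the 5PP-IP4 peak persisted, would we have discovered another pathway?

The only evidence that the leftover is 5PP-IP4 is its address, here the time it leaves the column. Like the second plasmid or the glycine, another compound could account for it, and we would be hunting an enzyme that need not exist. A steep but incomplete fall is in fact the known pattern, albeit from one cell line, and co-elution is the probable explanation.

Sound accounting starts with reference compounds and finely divided fractions, because a separate, earlier peak, I(2,3,4,5,6)P5 or its mirror image, grows in the mutant and must be tallied apart. Scale each peak to the radioactivity in lipids, and repeat at least three times. If a fifth still remains, conclude that about four-fifths of the normal peak depends on IP6 kinases, assuming a steady background, and that the rest is unidentified.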